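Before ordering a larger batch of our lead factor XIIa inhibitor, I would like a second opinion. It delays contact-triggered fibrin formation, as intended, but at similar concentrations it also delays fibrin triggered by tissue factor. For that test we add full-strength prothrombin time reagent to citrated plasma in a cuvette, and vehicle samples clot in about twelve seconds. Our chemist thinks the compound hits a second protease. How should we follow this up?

Screen the compound against purified thrombin, factor Xa and tissue factor–VIIa, because your chemist is very probably right.

An effect despite tissue factor can be on-target in brief whole-blood perfusions at arterial shear, where a modest immobilised coating may leave fibrin partly dependent on XIIa. Findings there differ among laboratories, and you would need to verify it with a reference blocker in your own chamber. Your assay uses a large excess of tissue factor in static plasma. That twelve-second clot does not require factor XII, which is why people lacking it have normal prothrombin times.

Run full concentration curves for each protease alongside XIIa, and compare inhibition constants. Then repeat the prothrombin time in factor XII-deficient plasma with matched solvent. A delay that persists confirms an action elsewhere. Corn trypsin inhibitor in normal plasma makes a useful negative control. Add a thrombin time, since prolongation there points to thrombin or fibrin polymerisation.

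Hold the larger order until you know whether the selectivity margin is acceptable.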